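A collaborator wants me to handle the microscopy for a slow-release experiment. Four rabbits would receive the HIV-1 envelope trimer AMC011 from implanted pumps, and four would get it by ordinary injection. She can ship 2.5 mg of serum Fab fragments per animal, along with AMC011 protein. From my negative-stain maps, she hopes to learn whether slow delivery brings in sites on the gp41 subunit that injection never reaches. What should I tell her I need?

The word that matters is "never." To support it, I'd be relying on blank gp41 surfaces in four injected rabbits. Yet in rabbits immunized with AMC011, that same trimer fails to show some gp41 responses that its relative AMC009 displays. An entire group can look negative when it isn't. So the main thing missing from her shipment is AMC009.

The Fab will stretch. Two complexes use 2 mg, leaving 0.5 mg per rabbit. Pooling to save microscope time would lose track of which animals respond, and I expect the extra responses in only a minority of them, though a sizable one. Dropping AMC011 is no shortcut either, since I'd lose gp120-subunit responses and some gp41 responses that AMC009 doesn't show.

My working order will be this:

1. Obtain at least 120 µg of each trimer, and reserve time for sixteen datasets instead of eight.
2. For every rabbit in both arms, combine 1 mg of Fab with 15 µg of AMC011. Do the same in another tube with AMC009, and leave both overnight.
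3. Remove unbound Fab on a size-exclusion column, then stain, image and map each complex.
4. Merge the two site lists for each rabbit. That gives a floor on its repertoire, as the completeness of this pairing remains unsettled.
5. Set pump against injection for AMC011 alone, for AMC009 alone, and for the merged lists.

I should agree on the interpretation with her beforehand. If even one injected rabbit shows a given gp41 site on either trimer, injection can reach that site. If it appears only in pump animals, we'll say that it was seen after slow delivery and "not detected with these probes" after injection. I'll accept the job and ask her to send both proteins.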